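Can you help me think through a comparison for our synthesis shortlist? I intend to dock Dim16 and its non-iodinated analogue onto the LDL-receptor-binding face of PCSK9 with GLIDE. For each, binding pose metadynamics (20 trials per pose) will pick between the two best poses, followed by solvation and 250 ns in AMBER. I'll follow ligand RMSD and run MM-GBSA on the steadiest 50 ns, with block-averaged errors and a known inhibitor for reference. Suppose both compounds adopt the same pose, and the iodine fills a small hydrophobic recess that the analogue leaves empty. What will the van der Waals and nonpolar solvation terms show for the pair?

With a shared pose, most contacts cancel between the two compounds, leaving mainly the contribution of iodine in place of hydrogen. Iodine is large and polarisable, and its Lennard-Jones parameters give it much stronger dispersion contacts with the walls of a recess that it fits. Filling the recess also buries a little more solvent-accessible surface.

One concern is that 250 ns may miss a slow rearrangement or departure from this shallow protein face, particularly when the steadiest 50 ns is selected. That limits claims about lasting binding and makes the block errors optimistic. To reverse this comparison, however, iodine would have to spend much of the analysed window outside the recess, or displace the rest of the ligand enough to lose other contacts. Neither fits the stated pose, and local contact energies settle far faster than binding and unbinding do.

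The parameter assignment also deserves a look, because ordinary fixed charges omit iodine's sigma hole, and implicit-solvent setups may give it an unsuitable default radius. The sigma hole chiefly affects electrostatics and halogen-bond geometry, which matter less in a hydrophobic recess. A poor radius affects polar solvation and the small surface term, but does not enter the Lennard-Jones energy. It is worth checking, although it is unlikely to overturn the combined trend.

Both terms should therefore be more negative for Dim16. As rough estimates, the van der Waals term should favour it by 1 to 4 kcal/mol, and the nonpolar solvation term by a few tenths of a kcal/mol, which may be comparable to its uncertainty. That is the expected signature of better packing and supports keeping Dim16 on the shortlist. It is not itself an affinity difference, since polar desolvation, entropy and lost dispersion contacts with water can offset part of the gain.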